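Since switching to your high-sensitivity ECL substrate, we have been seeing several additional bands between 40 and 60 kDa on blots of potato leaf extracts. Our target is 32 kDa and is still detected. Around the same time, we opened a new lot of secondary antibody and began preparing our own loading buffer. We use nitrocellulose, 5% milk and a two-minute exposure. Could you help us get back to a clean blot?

The most likely cause is that the more sensitive substrate is revealing weak background binding, including to Rubisco at about 53 kDa. These substrates need much less antibody, so try the secondary at 1:50,000 to 1:100,000, within the range in the product instructions, and dilute the primary two to five times further. Start with exposures of 5 to 30 seconds and four five-minute TBST washes. Your nitrocellulose and milk are fine.

The new secondary lot is the next suspect, followed by the loading buffer. Keratin contamination can give bands around 50 to 65 kDa, and weak reductant can leave disulfide-linked forms and, with some antibodies, may strengthen the Rubisco background. Remaking the buffer with clean stocks and fresh DTT at 50 to 100 mM final addresses both buffer problems.

One gel should separate these causes. Run replicate sets of 10 µg extract in homemade buffer, extract in commercial reducing buffer, and homemade buffer alone, then cut the membrane into strips. Compare the old and new substrates, and probe one strip without primary. Bands without primary implicate the secondary, so dilute it further or replace the lot. Bands in buffer alone indicate contamination, while bands only in the extract with homemade buffer suggest poor reduction.

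If the old substrate gives a clean blot with a clear 32 kDa band, standard ECL is the better choice for this target, and you can save the sensitive one for scarce proteins.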